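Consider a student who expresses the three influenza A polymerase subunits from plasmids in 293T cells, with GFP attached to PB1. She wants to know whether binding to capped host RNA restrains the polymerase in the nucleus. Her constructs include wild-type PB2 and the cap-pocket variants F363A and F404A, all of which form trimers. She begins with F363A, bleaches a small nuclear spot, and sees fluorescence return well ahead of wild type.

Concluding that caps restrain the polymerase would overlook a second defect. Despite assembling normally, F363A loses most of its association with RNA polymerase II (Pol II). Slow partners largely govern mobility, so its roughly fourfold speed increase cannot be assigned to cap binding, although Pol II loss may not explain all of it either.

The student should purify each trimer through tagged PB1 and blot for the subunits and endogenous serine-5-phosphorylated Pol II. She should compare Pol II per recovered complex across replicates and choose a variant that preserves it.

F404A retains Pol II association and wild-type mobility, but laboratories differ on whether its cap-dependent activity is impaired. She must therefore test her own construct against wild type for both direct cap binding and cap-dependent transcription. H357A/E361A is an alternative whose Pol II binding and mobility remain untested.

She can then compare recovery, using PB1-GFP plus PA as the fast reference. Normal mobility argues against a major role for cap binding only once that binding is shown to be lost.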